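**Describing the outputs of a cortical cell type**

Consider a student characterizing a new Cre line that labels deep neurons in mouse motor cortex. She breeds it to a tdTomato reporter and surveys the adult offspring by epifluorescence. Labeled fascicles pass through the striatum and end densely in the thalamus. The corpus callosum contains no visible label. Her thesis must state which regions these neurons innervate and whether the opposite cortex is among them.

Most people would first examine more offspring, treating the bright fascicles as a positive control. However, labeling that reveals fascicles may miss thin, dispersed axons altogether, and it will do so in every animal. Because the reporter is bilateral, it also cannot separate incoming cortical branches from resident ones.

The appropriate test is strong, unilateral, Cre-dependent viral labeling in another color. Begin with 200 nL of AAV2-CAG-Flex-ArchT-GFP and three to four weeks of expression. Use several source areas and include large injections, since small ones give weak negatives. Confirm that GFP-positive somata contain tdTomato and stay within the chosen layer and hemisphere. Examine the callosum in serial sections, and give equal attention to the opposite motor cortex, where arbors may be evident without a traceable crossing.

A negative result should be reported with its sites and injection sizes, and ideally checked by single-axon reconstruction. Some reporter negatives are correct. The frequency of false ones has not been established, so each line needs its own test.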